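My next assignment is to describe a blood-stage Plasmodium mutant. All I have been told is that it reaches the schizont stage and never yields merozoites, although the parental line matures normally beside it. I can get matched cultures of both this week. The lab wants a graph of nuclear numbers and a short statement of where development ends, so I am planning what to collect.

My first instinct is to add Hoechst and count dots. But would each dot be a nucleus? Mitosis here is closed, and the final split waits for segmentation, which this mutant never completes. I could be counting chromosome sets and wrongly declaring division finished.

The graph therefore needs two panels, one for Giemsa nuclei and one for Hoechst foci. I'll collect smears two hours apart until the parent is past maturity, noting merozoites separately, and pair a late smear with a Hoechst aliquot. Both panels get the same bins, with the highest set from mature parents to reflect the final split. A hundred schizonts per stain and line, in three independent runs, is a sensible start. Any mismatch between stains in segmented parents means I should revisit my scoring.

If both counts drop, DNA content by flow will help distinguish replication from segregation. If DNA is normal and only Giemsa drops sharply, I'll suspect the final division. That signature is not well established, and smears can blur neighbouring nuclei together, so I'll write "consistent with" until I have seen the envelopes.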